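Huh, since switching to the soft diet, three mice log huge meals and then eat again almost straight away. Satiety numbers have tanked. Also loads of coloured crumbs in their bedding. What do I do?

Those mice are almost certainly shredding or dragging out the soft diet, and the feeder is logging it as eaten. Inflated meals and quick return visits both lower minutes per gram, so don't interpret those scores yet.

1. Confirm it over one night. Put the three and a couple of tidy mice on paper liners, collect and weigh the crumbs and any hoarded food, and subtract that from logged intake. Video will show whether they are eating or digging.
2. Make the food harder to pull out. Use a narrower grille or a restricted-access cup, fill it less, and fit a catch tray that is weighed with the hopper. Offer a nonedible chew to every mouse.
3. If crumbs don't explain the excess, check for lumps falling off or food touching the hopper surround. Test the scale with a known weight, and run a loaded feeder in an empty cage to measure drying.
4. Allow three to five days to settle, replacing the diet regularly, then record again.
5. If they keep shredding, switch everyone to a firmer formulation or a precision pellet dispenser.

For the existing data, daily spillage can correct daily intake but can't recover individual meals. Exclude the affected days using one rule for all mice, such as spillage above 10% of logged intake, and report exclusions by group, since shredding could itself be a phenotype.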